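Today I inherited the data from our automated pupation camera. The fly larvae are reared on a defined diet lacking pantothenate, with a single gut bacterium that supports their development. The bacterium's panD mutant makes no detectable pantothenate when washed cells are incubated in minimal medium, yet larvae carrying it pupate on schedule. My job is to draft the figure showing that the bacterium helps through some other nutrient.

PanD only supplies beta-alanine, and flies make that themselves. The mutant's PanC could therefore still produce pantothenate inside larvae, whatever happens in minimal medium.

I need an in-frame panC deletion in the same parent, with all three strains compared in larvae. I will also incubate each with and without noninhibitory beta-alanine, measuring pantothenate and developmental benefit against solvent and beta-alanine-only controls. Delayed pupation with panC loss alone, plus feeding rescue of only the panD mutant, would suggest host supply, provided colonization matches. Meanwhile, my caption must leave pantothenate's role open.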